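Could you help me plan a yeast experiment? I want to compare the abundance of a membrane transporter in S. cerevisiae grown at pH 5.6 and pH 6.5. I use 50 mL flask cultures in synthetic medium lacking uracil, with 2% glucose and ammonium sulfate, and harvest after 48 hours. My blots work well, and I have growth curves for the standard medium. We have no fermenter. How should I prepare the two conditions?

Change the nitrogen supply first, because with ammonium alone both cultures will turn strongly acidic. Don't go entirely to urea, which lifts pH and can leave cells growing much more slowly. Nor should you rely on concentrated buffer, as roughly 35 mM citrate-phosphate already prolongs lag at pH 7.

1. Weigh out 2.5 g each of urea and ammonium sulfate per liter. This pairing keeps growth normal and removes most of the drift.
2. Include 20 g glucose, your uracil drop-out mix and 1.7 g yeast nitrogen base containing neither amino acids nor ammonium sulfate.
3. From 1 M stocks, add 11.6 mL Na₂HPO₄ and 4.2 mL citric acid per liter for pH 5.6. Use 14.2 mL and 2.9 mL for pH 6.5, which is an interpolated recipe.
4. Fine-tune with either stock, then filter, because heating destroys urea.
5. Do a practice run beside standard medium, since your strain may behave differently. Follow growth and take initial, midpoint and final pH readings.

Anticipate a decline of a few tenths of a unit, and lower the buffer if growth starts late.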